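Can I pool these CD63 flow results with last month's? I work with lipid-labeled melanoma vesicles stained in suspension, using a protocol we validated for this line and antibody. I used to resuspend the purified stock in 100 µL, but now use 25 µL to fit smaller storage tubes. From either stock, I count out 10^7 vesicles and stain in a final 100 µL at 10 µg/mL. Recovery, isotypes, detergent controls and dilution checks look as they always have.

These percentages arise from antibody binding during incubation, so the conditions in the staining tube are what matter. Squeezing the same number of vesicles into a smaller reaction at fixed antibody concentration can undercount CD63 severalfold, even with apparent antibody excess. Your change affects only the stock, however. Every reaction still contains 10^7 vesicles in 100 µL at 10 µg/mL, so vesicle concentration and antibody per vesicle are unchanged. Gate against your matched isotypes, divide positive events by total vesicle events, and pool the results as usual. You need no new optimization.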